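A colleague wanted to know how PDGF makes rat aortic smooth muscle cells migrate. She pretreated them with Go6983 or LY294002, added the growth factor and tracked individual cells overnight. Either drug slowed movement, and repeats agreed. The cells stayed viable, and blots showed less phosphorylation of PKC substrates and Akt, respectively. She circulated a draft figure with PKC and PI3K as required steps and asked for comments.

The figure goes beyond the evidence. Both compounds reportedly affect L-type calcium channels, so one side effect could account for both arrows. Her repeats, viability tests and blots would look the same if each drug inhibited its kinase while stopping migration elsewhere.

She should first try chemically unrelated inhibitors: wortmannin, at up to 1 µM, and a PKC inhibitor of another class covering the relevant isoforms. Wortmannin decays in medium, so it needs replenishing overnight, with phospho-Akt checked through to the end. If a kinase is suppressed and the cells still move, the original hit was probably off-target.

Cultured smooth muscle can lose L-type channels, so she should confirm that hers are functional, then test nifedipine and diltiazem separately, titrated with and without PDGF. A block at high doses remains provisional until she knocks down the channel and measures whether her original drugs reduce calcium entry. PMA alone would test sufficiency, although it misses atypical PKCs.

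Until independent perturbations agree, the caption should say only that migration is sensitive to Go6983 and LY294002.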